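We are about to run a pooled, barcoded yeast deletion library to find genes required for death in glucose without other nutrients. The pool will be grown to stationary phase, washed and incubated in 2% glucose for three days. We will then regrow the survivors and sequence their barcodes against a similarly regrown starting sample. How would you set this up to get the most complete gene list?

Split the pool between two glucose doses. Deletions that survive far better at a just-sufficient dose can die like wild type at 2%, and deeper sequencing cannot recover that lost enrichment. By plating, titrate the parent at your pool's density and find the lowest concentration giving maximal killing, perhaps 10 mM, with survivors still countable. Make that your main screen and 2% your stringent arm. In each, calculate every barcode's log10(final frequency / starting frequency) and subtract the value for neutral controls. Compare arms with confidence intervals, retaining hits confined to low glucose as dose-dependent.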